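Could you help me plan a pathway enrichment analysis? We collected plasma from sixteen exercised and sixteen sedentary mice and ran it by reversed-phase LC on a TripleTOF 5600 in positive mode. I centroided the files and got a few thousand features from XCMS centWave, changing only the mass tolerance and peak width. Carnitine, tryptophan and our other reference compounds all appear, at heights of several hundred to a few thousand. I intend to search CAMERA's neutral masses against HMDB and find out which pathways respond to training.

Repeat the peak picking with `prefilter = c(0, 0)` before you search anything. At your intensities, the default requirement of three scans reaching 100 can preserve protonated ions yet erase most of their adducts and fragments. CAMERA gives lone ions no mass, so your pathways would mostly reflect the strongest signals. Group by retention time, keeping any peak-shape cutoff lenient. Then list your reference compounds' companion ions from the raw spectra, compare the old and new runs, and accept only settings that retain those ions. Build the enrichment from the resulting masses.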